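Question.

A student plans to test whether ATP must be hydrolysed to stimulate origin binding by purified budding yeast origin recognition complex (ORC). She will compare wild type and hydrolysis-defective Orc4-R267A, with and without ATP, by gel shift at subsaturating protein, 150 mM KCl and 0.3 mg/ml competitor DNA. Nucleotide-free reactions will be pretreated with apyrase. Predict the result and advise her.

Model answer. Stray ATP could blur the comparison, but apyrase removes it. The weakness is that one substitution stands in for the absence of one activity. A side chain may have several duties, so its removal can make that activity seem indispensable. Similarly, replacing a bacterial kinase's tyrosines to prevent phosphorylation can mislead, probably because it also breaks a contact between subunits.

Here the arginine supports ATP-stimulated binding as well as catalysis, so she would wrongly infer that stimulation requires hydrolysis.

ATP will increase wild-type binding about sevenfold, while the mutant will bind weakly either way, despite its normal footprints in milder buffer. She should suppress hydrolysis by giving wild type ATPγS, and normalise the bound fraction to wild type with ATP on the same gel. That value should be near one, against roughly 0.15 for the mutant.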